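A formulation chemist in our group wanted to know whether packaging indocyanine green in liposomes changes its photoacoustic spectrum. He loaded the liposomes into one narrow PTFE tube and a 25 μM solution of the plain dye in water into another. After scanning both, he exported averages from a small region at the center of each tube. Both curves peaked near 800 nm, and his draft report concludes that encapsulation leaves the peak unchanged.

The conclusion depends on a control that may not represent free dye. In water, indocyanine green peaks near 780 nm. In narrow PTFE, it binds to the wall and apparently aggregates, so the peak moves about 20 nm higher and the shorter band grows relative to it. That could conceal a real difference between the formulations. Whether encapsulated dye is affected by the wall must be checked separately.

He should repeat the scan with water and absorbance-matched copper and nickel sulfate in identical, similarly lit tubes, and take cuvette spectra of every absorber. Then he should view the cross-sections. A bright rim on the dye tube, when the salts fill theirs, reveals adsorption.

His central regions miss wall-bound dye, so he needs whole-tube means with the background removed. Each mean S(λ) is calibrated as S(λ) × A_copper(λ) / S_copper(λ), where A is absorbance. Agreement between nickel and its cuvette curve supports the calibration.

If the control is rimmed and shifted, another tube material is worth testing. He should accept it only when the image fills in and the spectrum matches the cuvette.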